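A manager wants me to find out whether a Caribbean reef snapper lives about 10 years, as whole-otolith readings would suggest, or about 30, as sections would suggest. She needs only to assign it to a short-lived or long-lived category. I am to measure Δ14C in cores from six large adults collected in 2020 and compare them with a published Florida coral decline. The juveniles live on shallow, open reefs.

My first thought is whether the borrowed curve could mislead me. A coral record can run above local fish, and then cores match dates that are too recent. Between Florida coral and north Caribbean red hind, that costs about two years in the 1990s. It would matter if I were certifying counts to the nearest year, and I would then measure the gap with local known-age otoliths.

Here, though, the alternatives are twenty years apart. A ten-year-old collected in 2020 formed its core around 2010, and a thirty-year-old around 1990. At a decline of roughly 2.5‰ a year, those cores should differ by about 50‰, some ten times the Florida gap. Moving either answer by a couple of years leaves it in the same category. The young fish also live in shallow, open water, so a surface coral is a sensible comparison.

I will mill the six cores, measure their Δ14C, read formation dates from the decline and subtract them from 2020, reporting the ages as approximate. Extra calibration samples would not change the manager's choice, so I will use the published curve as it stands.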